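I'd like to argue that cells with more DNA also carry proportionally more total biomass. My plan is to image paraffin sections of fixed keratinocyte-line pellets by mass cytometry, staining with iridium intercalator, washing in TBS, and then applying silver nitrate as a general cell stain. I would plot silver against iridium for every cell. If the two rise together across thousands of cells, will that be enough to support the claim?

It won't, because this staining sequence makes flakes that contain both metals. Per-cell silver and iridium correlate in such sections, probably because of those flakes, so I can't read my plot as biology. More cells wouldn't fix that. Nor would good agreement between iridium and histone H3, which persists with flakes present.

On any double-stained sections, I'll overlay the metals to locate shared deposits. For new sections, I'll omit silver, segment with membrane and cytoplasmic antibodies plus iridium, and test the biomass claim with a separately validated measurement.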